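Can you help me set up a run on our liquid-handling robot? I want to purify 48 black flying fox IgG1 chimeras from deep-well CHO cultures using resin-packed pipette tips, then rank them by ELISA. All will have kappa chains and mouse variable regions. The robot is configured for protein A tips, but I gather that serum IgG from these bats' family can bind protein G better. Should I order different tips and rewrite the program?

That serum preference is no reason to rebuild your run. Recombinant IgG1 of this design purifies on either resin, and antigen binding after protein A matches or exceeds that after protein G. Packing the resin into tips does not change what it recognises. Stay below tip capacity and save the spent supernatant plate to look for uncaptured antibody, because good quality does not tell you the yield. Rank the clones at equal amounts of intact IgG. An Fc from another unfamiliar species would call for a small trial of both resins, but run these 48 on your protein A tips.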